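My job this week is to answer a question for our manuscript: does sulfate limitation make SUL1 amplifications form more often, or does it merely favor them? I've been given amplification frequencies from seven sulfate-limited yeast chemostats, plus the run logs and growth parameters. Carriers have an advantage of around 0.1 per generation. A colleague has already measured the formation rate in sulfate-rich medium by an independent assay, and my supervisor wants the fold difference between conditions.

I should infer the sulfate-limited rate with a chemostat simulator before taking any ratio. My habit would be Wright–Fisher with a matched effective size, but at this advantage it tends to run about three- to fivefold high, with intervals that exclude the real rate. That alone could look like induction by starvation. The curves and fitness would seem fine, since the rate soaks up the model's timing errors.

I need three genotypes: ancestor, amplified and otherwise adapted. Their densities obey dxᵢ/dt = xᵢ(gᵢ − D), where D is dilution rate and gᵢ = rᵢS/(S + k), with maximum growth rate rᵢ and half-saturation constant k. Sulfate obeys dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, with feed level S₀ and yield Y. I'll convert fitness using s = ln(2) × (r_amplified/r_ancestor − 1).

Each simulation has to start at inoculation, with Poisson draws for division, washout and mutation at every small step. The logs will tell me when to start counting generations of ln(2)/D.

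Then I'll generate 60,000 trajectories under broad log-uniform priors and train a spline flow to estimate the posterior. Independent batches will show whether training is stable. Each vessel gets its own fit, restricted to the first sweep if late declines pull the early portion off. I'll also shift the competing mutants' rate and advantage to see whether my answer moves.

I can't assume the usual bias factor holds exactly for our vessels, because it has had little testing. I'll give both models chemostat simulations with known values near ours and tabulate coverage and estimated rate over true rate. Any Wright–Fisher number we quote gets divided by that ratio.

Only then will I put the two conditions in the same units and divide, carrying both uncertainties through. Our numerator will still depend on a model, and more competitions would check only s. If the remaining difference is modest, I'll ask for a direct rate measurement before we claim induction.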